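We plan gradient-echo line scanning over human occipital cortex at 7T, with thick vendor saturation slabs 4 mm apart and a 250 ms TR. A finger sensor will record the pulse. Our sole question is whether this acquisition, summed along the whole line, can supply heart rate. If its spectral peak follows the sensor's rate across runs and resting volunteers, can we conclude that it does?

You are bounding a narrow region with broad bands, whose gradual edges let surrounding tissue into the measurement. Your 4 mm gap could thus produce a line of 7–9 mm or more. That harms any claim about where a signal arises. For laminar work, one would step the gap down, into overlap if centre signal allowed, or use thin, sharp inner bands with thick outer ones to approach 4 mm.

Your claim, however, concerns only frequency. A vessel beneath a slab pulses at the same rate as one in the middle of the line, so admitting it cannot change the answer. Sampling at 4 Hz also covers rates below 120 beats per minute. Yes, agreement would show that this acquisition supplies resting heart rate. Keep the slabs as planned and compare the peak with the sensor.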